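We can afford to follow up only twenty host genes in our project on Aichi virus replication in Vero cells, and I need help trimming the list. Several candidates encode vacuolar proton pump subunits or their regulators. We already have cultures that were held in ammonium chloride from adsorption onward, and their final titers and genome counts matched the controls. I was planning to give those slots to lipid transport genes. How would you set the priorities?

Most people would cross off the pump genes first, but your result cannot justify that cut. A virus can reach full yield under constant ammonium chloride and still be strongly inhibited when that concentration first arrives during its exponential rise. Nobody knows how widespread this is, and one short experiment could save you from discarding the right pathway.

Map a single synchronized cycle. Treat parallel wells beginning after adsorption, just ahead of the rise, partway through, as it ends and once growth has stopped, with tight spacing around the rise. Handle controls identically, collect all wells at once, and calculate log10(treated/control) for titers and genomes. Run bafilomycin on the same timetable, and measure compartment pH after both sustained and sudden treatment.

Then rank the genes. If both drugs inhibit in the same window and raise pH, keep the pump candidates high. If only one inhibits, or neutralization fails, retain a couple as unresolved. Hand over all their slots only if every start time leaves yield intact with the compartments neutralized.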